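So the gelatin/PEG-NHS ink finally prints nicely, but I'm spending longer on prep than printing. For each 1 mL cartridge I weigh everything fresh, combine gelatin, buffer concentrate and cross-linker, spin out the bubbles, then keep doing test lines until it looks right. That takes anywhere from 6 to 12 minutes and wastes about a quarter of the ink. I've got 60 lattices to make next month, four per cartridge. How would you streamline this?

Prepare all 15 cartridges' worth at once, plus three spares. Make one batch of buffered gelatin, adjust its pH at printing temperature, degas it and freeze it in syringes. Preweigh the PEG-NHS and store it desiccated at −20 °C, warming each tube before opening.

Your variable wait probably reflects pH and temperature differences, so bring each syringe to the same temperature in a heat block after melting. Dissolve the PEG-NHS at the last moment, mix through a Luer coupler for 20 passes and start a timer. Priming the coupler should let you skip the spin.

Use one spare to find the printing window and confirm that four lattices fit within it. After that, start at that time with one short purge line.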